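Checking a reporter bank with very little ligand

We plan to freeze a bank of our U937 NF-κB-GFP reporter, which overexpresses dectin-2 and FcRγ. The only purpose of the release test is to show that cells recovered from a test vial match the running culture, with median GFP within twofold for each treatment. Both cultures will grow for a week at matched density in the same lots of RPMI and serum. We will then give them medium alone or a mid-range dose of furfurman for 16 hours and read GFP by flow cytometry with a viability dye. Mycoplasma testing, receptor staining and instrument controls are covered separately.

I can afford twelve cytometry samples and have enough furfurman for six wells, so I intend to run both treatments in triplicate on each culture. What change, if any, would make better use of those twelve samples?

Two cultures, two treatments and three replicates use exactly twelve samples and six wells of furfurman, and every sample contributes to the comparison in your release criterion. Any addition would have to displace one of those, so it would need to catch a relevant failure that you would otherwise miss.

A dose series is the obvious candidate, but six stimulated wells would give you three doses per culture with no replication. Its main benefit would be to avoid comparing the cultures at saturation, where lost sensitivity can be hidden. Your mid-range dose already does that, since a meaningful change in either sensitivity or maximum output should move the signal there.

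A parental line or blocking antibody would test whether the response depends on dectin-2. That matters when characterising a reporter or a ligand, but you are asking whether the same line behaves alike after freezing, and receptor staining is covered separately. A stimulus such as TNF would help locate a fault if the thawed cells responded poorly, but it would not change whether they passed. Furfurman already exercises the whole route from receptor through FcRγ to GFP.

Nor would I take samples from the medium controls. Baseline GFP is half of your criterion, and it would reveal cells that had recovered in an activated state. The week of growth at matched density in the same medium and serum lots should remove most differences due to thawing stress or culture conditions, and the viability dye keeps dead cells from distorting the medians.

Your triplicates measure variation between wells rather than between vials, which suits the stated claim about a test vial. Each median will come from many cells, so I would expect the scatter between wells to be comfortably smaller than twofold, and three wells let you recognise a pipetting slip.

I am confident the twelve samples are well spent as they are. Go ahead with both treatments in triplicate on each culture.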